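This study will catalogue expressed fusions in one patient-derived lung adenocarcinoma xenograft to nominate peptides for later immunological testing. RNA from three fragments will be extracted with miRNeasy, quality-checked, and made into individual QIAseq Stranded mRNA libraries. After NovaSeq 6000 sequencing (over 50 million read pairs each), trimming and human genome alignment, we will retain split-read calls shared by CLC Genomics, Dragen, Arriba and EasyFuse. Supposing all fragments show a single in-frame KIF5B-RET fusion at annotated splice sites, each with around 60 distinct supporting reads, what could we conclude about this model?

Mouse stroma contributes RNA to a xenograft, and alignment to the human genome alone can misplace some of those reads. Even if half the library were mouse, however, roughly 25 million human pairs would remain per fragment. Mismapping or library chimeras would have to produce the same in-frame, splice-site junction about 60 times in each of three separate libraries. Such artefacts tend to be scattered or to involve similar sequences, so they are an implausible source of a recognised lung adenocarcinoma driver. KIF5B and RET also lie roughly 11 megabases apart in opposite orientations, excluding ordinary read-through.

Sensitivity is the more relevant limit. Sixty reads represent roughly one per million pairs. A fusion expressed tenfold lower would give about six reads and might fail one of the four callers, while one a hundredfold lower would usually be missed. Requiring unanimous calls therefore limits the completeness of the catalogue without weakening the fusion that passes.

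The model can be concluded to express an in-frame KIF5B-RET transcript across all three sampled regions, very probably as its driver, and this is the only fusion detected under these criteria. Its junction is a sound source of candidates, giving roughly 30 to 35 spanning peptides of 8 to 11 residues, to be checked against the normal proteome and ranked for the patient's HLA type. Whether those peptides are presented and recognised by T cells remains for the planned immunological testing.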